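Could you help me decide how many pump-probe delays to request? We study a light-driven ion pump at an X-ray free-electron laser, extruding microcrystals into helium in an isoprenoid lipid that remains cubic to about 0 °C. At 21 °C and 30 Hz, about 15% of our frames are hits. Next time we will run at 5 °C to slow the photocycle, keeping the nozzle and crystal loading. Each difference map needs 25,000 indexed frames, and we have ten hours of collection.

The number of crystals a pulse meets depends on the stream's actual thickness. Cold cubic phase can stiffen, emerge wider and gather into lumps where warm material would break off. Hits may roughly double, so your warm rate could make you request too few delays.

Confirm that your loaded mixture stays cubic at 5 °C. Film the interaction point with X-rays on, average dozens of widths at each temperature, and take the cold-to-warm ratio r. Your warm mean is λ = −ln(1 − 0.15) ≈ 0.16 crystals per shot, and the predicted cold hit fraction is 1 − exp(−rλ).

If r were 2, you would expect 28% hits. More would overlap, lowering the share that indexes, yet single-crystal frames would rise from 14% to about 23% of all shots.

The evidence for this effect is thin and the formula is rough, so begin with a short cold pilot and measure Y, the indexed frames per collected frame. Each map takes 25,000/(30Y) seconds. Schedule five maps, including the dark reference, and rank about four more delays to add if the pilot supports them.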